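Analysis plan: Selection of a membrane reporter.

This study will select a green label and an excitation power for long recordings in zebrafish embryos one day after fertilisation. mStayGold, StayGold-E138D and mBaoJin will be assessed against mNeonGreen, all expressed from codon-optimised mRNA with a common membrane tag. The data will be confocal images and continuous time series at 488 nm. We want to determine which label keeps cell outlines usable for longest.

Brightness will be analysed first, because ranking bleaching curves at a single power would reward labels that start too faint to use. We expect mStayGold to be close to mNeonGreen, E138D to reach about half, and mBaoJin also to fall short, with all three fading more slowly at equal power.

Each construct will be co-injected at the one-cell stage with membrane mScarlet3, at 40 pg per mRNA, and imaged at common settings. We will calculate (mean green − green laser-off background)/(mean red − red laser-off background) and average it per embryo. Relative brightness will be each construct's mean divided by that of mNeonGreen. This corrects for injection volume but cannot separate protein yield from molecular performance.

Bleaching will then be compared at matched starting signal. We anticipate unchanged power for mStayGold and doubled power for E138D. For mBaoJin, we will try standard power divided by relative brightness and verify the signal. Embryo health will be recorded, since higher powers are not established as safe.

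We will adopt mStayGold at standard power if its ratio matches and it fades less.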